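Read hastily, a low side-effect score says that a vaccine left a trout unharmed. The usual scale, however, mainly grades adhesions between abdominal tissues. Fish can develop pigment patches or fluid without adhesions, and those reactions go unrecorded.

Survival can be equally misleading in fission yeast. A nuclease may cut efficiently near a dispensable chromosome end, yet kill almost nothing, because recombination supplies a replacement end. Both scores rely on a consequence that the underlying event need not have.

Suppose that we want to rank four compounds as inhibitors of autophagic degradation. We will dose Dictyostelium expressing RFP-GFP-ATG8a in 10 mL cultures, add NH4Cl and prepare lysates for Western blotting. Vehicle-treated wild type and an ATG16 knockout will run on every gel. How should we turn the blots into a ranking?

Here too, one outcome must speak for a process, and activity that stops short of that outcome will be invisible.

| Event | Customary sign | Extra requirement |
|---|---|---|
| Vaccine reaction | High score | Tissues adhere |
| DNA cutting | Death | Rescue fails |
| Reporter cleavage | Free GFP | GFP separates from RFP |

Scoring free GFP could put even the vehicle control near zero, leaving no inhibition to detect.

The fact to learn is that NH4Cl-treated Dictyostelium can accumulate joined RFP-GFP, about 54 kDa, as the autophagy-dependent product, without detectable 27 kDa GFP. Keep 20–100 kDa on the membrane. Verify for your construct that the 54 kDa band carries both fluorophores and is diminished in the knockout. Measure it and the 70 kDa reporter with anti-GFP, subtract background, and divide the product by their sum. Rank compounds by how far they lower this fraction relative to vehicle.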